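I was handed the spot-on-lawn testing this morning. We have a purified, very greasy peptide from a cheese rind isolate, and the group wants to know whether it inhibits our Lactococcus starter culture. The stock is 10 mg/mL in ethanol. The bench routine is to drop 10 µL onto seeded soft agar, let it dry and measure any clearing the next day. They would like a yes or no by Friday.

Clearing by a hydrophobic peptide can be widest at a modest dose and absent at tenfold more, even though limited solubility predicts a plateau. My undiluted spot delivers 100 µg, so I cannot answer no from that alone. I will also spot 50, 5, 0.5 and 0.05 µg, each in 10 µL, beside plain ethanol. If anything clears, I will work outward in twofold steps to find where inhibition starts and where it stops. I don't know how often zones disappear this way, or whether they do with spots, but these plates will check our case.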